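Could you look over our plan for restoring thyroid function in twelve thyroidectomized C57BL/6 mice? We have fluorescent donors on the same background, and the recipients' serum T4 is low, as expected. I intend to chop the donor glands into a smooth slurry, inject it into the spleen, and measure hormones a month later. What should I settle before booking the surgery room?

Change the slurry first. Fragments near 0.2 mm tend to be lost altogether, whereas 0.5–0.7 mm pieces keep their follicles. The spleen supplies blood within about two days, so cutting injury probably costs you more than oxygen shortage does.

A week ahead, move the spleen beneath the skin, preserving its vessels, to make injection easier. On the day, divide each lobe into about three and trim to 0.7 mm. Give each mouse 1.5 mg in 75–100 µL of 0.75% hyaluronic acid through a 20G needle. Its bore is only about 0.6 mm, but the tissue deforms, so resist trimming further. If your first animals bleed, switch to 0.5 mm and 23G.

At four weeks, expect T3 and T4 to be near normal. Section the spleens serially, locate the fluorescence, and count follicles every 50–75 µm, noting colloid, epithelium, and necrosis. Counts normally dip before rising between weeks two and eight.

This advice rests on little evidence, and other groups' experience varies, so verify it in a pilot before committing all twelve mice.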